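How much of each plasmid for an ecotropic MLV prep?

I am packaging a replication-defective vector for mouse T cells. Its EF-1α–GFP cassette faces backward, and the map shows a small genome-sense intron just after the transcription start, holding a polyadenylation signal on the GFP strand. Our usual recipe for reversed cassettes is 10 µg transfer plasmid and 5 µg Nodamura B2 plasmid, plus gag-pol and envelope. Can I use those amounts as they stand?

Best answer: Leave out the B2, because with this construct it will probably cost you titer.

Reversed cassettes normally package poorly because their transcript pairs with the vector genome, and B2 suppresses the response to that double-stranded RNA. Your intron already stops the opposing transcript early, then is spliced out of the genome so GFP works in target cells. B2 has little left to rescue and can reduce yield, possibly by binding the genome and hindering packaging.

Transfect only the transfer, gag-pol and envelope plasmids, and expect nearly dark producers. Titer on mouse cells at a dilution giving under 20% GFP-positive cells:

Transducing units/mL = positive fraction × cells seeded ÷ mL of supernatant.

Around a million per mL is a reasonable expectation. If you get far less, look for splice sites flanking the packaging signal, which could compete with the intron's own.

Evidence for the B2 penalty is limited, and its mechanism is unproven. To measure it yourself, make at least three paired preps with B2 or an equal mass of empty plasmid.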